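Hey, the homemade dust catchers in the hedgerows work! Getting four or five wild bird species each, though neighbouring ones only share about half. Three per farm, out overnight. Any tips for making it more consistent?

I'd leave them out longer first. Sharing half the species is normal when each catches so little DNA, so compare one, three and seven nights side by side on one farm and see where the count levels off. Add a small rain roof.

Next, go to five or six catchers per farm and treat their combined list as your result. Keep the collecting area, height (about 1.5 m) and exposure the same, and sample farms in similar dry weather. The hedge edge gets better airflow than the middle.

If you use sticky surfaces or a bead-beating kit, try equal-sized dry cotton gauze extracted with DNeasy Blood and Tissue alongside, as it may give more usable DNA.

Some of the mismatch is probably PCR chance, so run three or four separately tagged replicates per extract, plus a field blank. If replicates disagree as much as neighbours do, elute in a smaller volume and add PCRs before building more catchers.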